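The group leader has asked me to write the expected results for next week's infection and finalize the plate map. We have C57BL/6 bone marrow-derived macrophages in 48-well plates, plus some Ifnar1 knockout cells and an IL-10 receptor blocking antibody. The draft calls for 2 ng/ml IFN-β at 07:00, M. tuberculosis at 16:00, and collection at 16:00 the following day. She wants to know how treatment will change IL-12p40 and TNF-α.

I am tempted to write that IFN-β induces IL-10 and both cytokines fall. But 07:00 to 16:00 is nine hours, and suppression is what I should expect with a lead of two hours or less. At 8–12 h, the better prediction is more p40 and somewhat more TNF-α, even though IL-10 will also be up. Priming might explain this, but it has not been demonstrated.

Since the reversal is only thinly supported, my plate should test it. I will keep the 07:00 wells and add doses at 04:00, 08:00, 12:00, 14:00 and 16:00. Everything gets infected at 16:00 and collected together. Each dosing time gets infected vehicle wells. IFN-β stays in all treated wells, because washing only some would mix up prior exposure with ongoing exposure.

For each time, I will calculate treated concentration divided by vehicle concentration and plot it against hours of lead. Repeats with fresh marrow preparations will tell me the size of the effect and where the curve crosses one. The 16:00 dose is my essential check. It should cut p40 by more than half, and if it fails to suppress at all, I cannot call a morning increase a reversal.

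I will add IL-10 and IL-1β to the panel. IL-10 should be highest with the late doses, while IL-1β suppression should dwindle toward the earliest dose without flipping.

Each schedule also needs blocking antibody and isotype wells. Blockade raises baseline p40, so I will compare the treated-to-vehicle ratios under the two conditions.

The knockouts get their own paragraph. We are adding no IFN-γ, so I predict reduced p40, TNF-α and IL-10, with increased IL-1β.

I will write "p40" throughout, since p70 will probably remain very low. My claims stop at these cultures, and another dose, stimulus or cell type would need its own series.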